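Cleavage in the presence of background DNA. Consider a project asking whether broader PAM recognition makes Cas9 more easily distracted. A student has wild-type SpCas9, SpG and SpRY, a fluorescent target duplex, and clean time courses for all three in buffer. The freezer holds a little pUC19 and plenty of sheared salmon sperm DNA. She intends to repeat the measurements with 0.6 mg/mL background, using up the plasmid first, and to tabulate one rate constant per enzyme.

The two stocks must be treated as different inhibitors. Equal masses offer similar numbers of PAMs and short seed matches, yet the sheared material can be much more potent. At this dose, either slows the wild-type fast phase severalfold, but salmon DNA can also shrink its amplitude to about a fifth of the target. Relaxed variants that cut slowly in plasmid may yield nothing detectable. Fragment ends and sequence diversity are possible causes, though neither is established.

A sound design begins with an equimolar enzyme and target reaction, whose endpoint gives the active fraction. Each competitor is then premixed with target at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, and reactions are followed from seconds to two hours. The fraction of total target cleaved is fitted to

Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)),

dropping the second term when it is poorly defined.

The table should list freely fitted amplitudes alongside rates for each competitor, with flat traces entered as detection limits. Enzymes are ranked at a dose where all three make product.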